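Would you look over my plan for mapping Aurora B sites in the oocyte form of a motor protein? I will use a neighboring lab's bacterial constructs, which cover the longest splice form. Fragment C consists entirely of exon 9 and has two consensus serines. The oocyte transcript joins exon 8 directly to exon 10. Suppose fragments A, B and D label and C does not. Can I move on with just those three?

You can. The time to hold on to a blank fragment is when its predicted sites belong to the protein you are studying. Aurora B can miss a bacterial fragment yet efficiently label a shorter piece of it, an effect known from one kinesin fragment pair. For such a region I would have you compare a trimmed version with the original before deciding.

Here, both serines lie in exon 9, which the oocyte form skips. Even if a trimmed C labeled beautifully, those residues could not be sites in your protein. The reason for its empty lane has no bearing on your question.

Carry on with ordinary mapping. Use Aurora B with INCENP, include a known substrate, and check that your bands are missing from the inactive-kinase, tag-only and no-substrate reactions. Locate the residues by alanine substitution or mass spectrometry, without favoring a fragment merely for being brightest, and treat them as candidates until you have evidence from the native oocyte protein. Set C aside and proceed with A, B and D.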